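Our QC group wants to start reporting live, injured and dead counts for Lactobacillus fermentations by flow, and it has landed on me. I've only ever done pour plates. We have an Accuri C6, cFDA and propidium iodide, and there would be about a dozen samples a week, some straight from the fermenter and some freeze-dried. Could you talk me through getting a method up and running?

Your instrument and dyes suit this well. I'd base the method on ISO 19344 (IDF 232), which includes a cFDA/PI protocol for lactic acid bacteria. cFDA reports esterase activity and PI reports membrane damage, so green cells are scored live, double positives injured and red cells dead.

Dilute fermenter samples promptly. Rehydrate powders at about 1 g in 99 mL of peptone saline for a fixed time, say 20 minutes, because rehydration affects the injured fraction. Vortex well and dilute to about a million cells per mL in filtered PBS. As a starting point, incubate with 10 µM cFDA for 15 minutes at 37°C, then add 5 µg/mL PI for another 10 minutes, all in darkness. Keep on ice and read within 30 minutes, since cells export the green dye.

On the C6, read cFDA in FL1 and PI in FL3 on logarithmic axes. The default threshold can miss bacteria, so start near 10,000 on FSC-H and adjust against a buffer blank. Collect 20,000 cells on slow, staying below about 2,000 events per second. Set compensation and gates with unstained and single-stained controls, using fresh culture and cells killed at 80°C for 15 minutes. Mild heat or bile stress helps locate the injured population.

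Divide each count by the acquired volume and multiply by the total dilution to report per mL or gram. Check the C6's volume reading with counting beads, especially after changing pump tubing.

Before reporting, test live/killed mixtures, dilution linearity and repeatability across days and analysts, aiming for a CV below about 15%. Run pour plates alongside for a month or two, comparing broths and powders separately. Flow often reads higher for powders because some active cells won't form colonies, so it needs its own specifications. Check for chains under the microscope too, as each counts as one event. If a healthy strain stains poorly even with 50 µM cFDA, try the standard's SYTO 24/PI option.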